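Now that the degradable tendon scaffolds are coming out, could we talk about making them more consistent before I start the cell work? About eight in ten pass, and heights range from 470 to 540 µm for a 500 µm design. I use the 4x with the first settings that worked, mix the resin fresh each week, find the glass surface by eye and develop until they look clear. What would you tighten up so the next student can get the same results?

I'd tighten up surface finding first, because the 4x has a long focus and judging it by eye could explain much of that 70 µm spread. Use automatic interface detection if available, or print a small staircase of starting heights to locate the glass. Start a fixed 20 to 30 µm into the glass, with a sacrificial base to absorb the error. Measure a few existing scaffolds too: varying base thickness points to focus, while varying pore spacing points to shrinkage or swelling.

Next, replace "until clear" with timed development. Try two fresh baths of fixed volume, starting with your typical time plus half, followed by a fixed rinse. Always measure in the same state, ideally after a day in PBS.

Weigh the resin components, and fix the mixing time, storage and age at use. Then run one grid of power and speed, about 20% either side of your current values, and choose the middle of the range that works, since your first settings may be near its edge. If rejects are short or distorted, also try closer layer spacings on full-height blocks. With the 4x, layers can overlap yet join too weakly to survive development, and extra power may only add height. Keep the widest spacing that reliably develops intact and near 500 µm.

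Put all this on one page, with pass criteria such as 500 ± 15 µm and open pores, and log why each reject failed. Settle washing, post-curing and sterilisation before the cell work, as they can change degradation. Finally, have someone else make three batches from that page alone, aiming for nine passes in ten.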